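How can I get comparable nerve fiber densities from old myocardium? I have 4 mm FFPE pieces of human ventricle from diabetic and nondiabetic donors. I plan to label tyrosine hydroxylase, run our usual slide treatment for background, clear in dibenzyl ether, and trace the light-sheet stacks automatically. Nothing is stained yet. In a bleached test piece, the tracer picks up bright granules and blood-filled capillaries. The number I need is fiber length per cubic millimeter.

Your densities depend on quenching that pigment with copper sulfate before labeling. If you quench afterward, as on slides, the specific signal falls with the background. Fine fibers can then drop below the tracing threshold and look like denervation. Washing may not recover them, whereas an early quench lasts through weeks of processing.

Use room temperature and gentle agitation except where noted.

1. Remove the paraffin and rehydrate. Take the pieces through graded tetrahydrofuran (THF), leave them overnight in 2:1 dichloromethane:THF, and rehydrate. Alcohols can leave large pieces opaque.
2. Bleach for 20 hours in 28% hydrogen peroxide with 4% THF, in the dark at 4°C. Follow with two one-hour PBS washes.
3. **Before any antibody, incubate for three hours in the dark in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5.**
4. Give two one-hour PBS washes and an overnight wash.
5. If pilot staining is weak, retrieve with 10–30% formic acid for three hours and wash. Avoid hot citrate or Tris-EDTA, which can destroy the pieces.
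6. Permeabilize, block, and label at 37°C, allowing up to four weeks. Dose gradually to avoid a bright shell around a dark core. Four 1:800 additions, half a week apart, give 1:200 over two weeks.
7. Wash, dehydrate in THF, delipidate in dichloromethane, and clear in dibenzyl ether.
8. Trace both groups with the same settings and divide fiber length by the tissue volume analyzed.

Pilot this before committing the cohort. Other labs have had mixed results, and the size of the loss from late copper is uncertain and may vary by dye. Image matched pretreated and untreated pieces identically, each with a no-primary control. Record background and background-subtracted fiber brightness separately, near the surface and centrally. Proceed if pigment fades, fibers hold, and the controls yield almost no traces.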